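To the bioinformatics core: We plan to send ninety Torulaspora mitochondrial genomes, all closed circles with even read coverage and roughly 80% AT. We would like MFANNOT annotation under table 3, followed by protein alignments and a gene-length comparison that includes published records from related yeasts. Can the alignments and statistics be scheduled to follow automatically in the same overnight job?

Fragmented assemblies are the usual objection to an unattended length comparison, but yours are closed and evenly covered.

Our hesitation is that every later step inherits boundaries set as a side effect of choosing a code. Where that choice lets an abundant triplet mark a beginning, genes absorb adjacent sequence without triggering any error.

MFANNOT under table 3 accepts AUA starts, for which there is no established support in yeast mitochondria. At your AT content, expect a number of genes to be drawn too long. The statistics would then partly describe where AUA happens to fall in the spacers.

Please book two stages with a review between them. In the first, we will obtain coordinates with `-g 4` and infer the actual code with Codetta or conserved alignment positions. We will translate the joined exons separately, using table 3 if CUN encodes threonine, with AUA kept as isoleucine if the evidence favours that. During the review, we will check for AUG starts and compare N-termini with curated homologs, in the published records as well as yours. The final alignments and statistics can run once both sets meet that standard.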